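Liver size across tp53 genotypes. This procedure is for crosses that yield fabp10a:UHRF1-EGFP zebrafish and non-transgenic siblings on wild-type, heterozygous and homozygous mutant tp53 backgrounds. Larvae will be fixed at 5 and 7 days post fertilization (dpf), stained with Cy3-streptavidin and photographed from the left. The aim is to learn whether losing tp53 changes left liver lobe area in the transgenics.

1. Draw every transgenic outline from EGFP, and every sibling outline from Cy3. UHRF1-EGFP livers can stop taking up the stain by 7 dpf while sibling livers stay labelled, so Cy3 alone may record an existing liver as tiny or missing. The two labels give comparable transgenic areas at 5 dpf.

2. Keep to EGFP for transgenics of all three tp53 genotypes. The main comparison then involves no change of label.

3. Stain transgenics and siblings together at both ages, and tally the unstained livers. Keep those larvae in the dataset, because rejecting them could empty a whole group.

4. At each age, outline the lobe by differential interference contrast or a nuclear counterstain, and compare both fluorescent areas with it. In older larvae, fabp10a-driven EGFP might leave altered tissue unmarked and make a small liver look smaller still.

5. Record the label used for each group, so readers know what was compared. Accept the fluorescent areas where anatomy supports them, and if neither label fits, measure every group anatomically.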